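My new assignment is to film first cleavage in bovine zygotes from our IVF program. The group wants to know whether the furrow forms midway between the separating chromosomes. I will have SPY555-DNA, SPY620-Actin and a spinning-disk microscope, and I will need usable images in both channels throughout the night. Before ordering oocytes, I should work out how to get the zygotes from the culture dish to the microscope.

The easy route is to stain them as they come, but that might cost signal I need. With this mix, mouse zygotes are described as labeling much better once acid Tyrode's has taken off the zona pellucida. Nobody has pinned down whether the missing zona or the acid is responsible. For cattle I only have something worth testing, and if I need another removal method, such as pronase, that needs its own test.

I will allocate about 10 siblings to removal and about 10 to staying intact. After a prompt rinse, I will stain them side by side in our bovine medium, borrowing the mouse dilutions of 1:1,000 for DNA and 1:2,000 for actin, for 1.5 hours.

At matched stages I will compare background-subtracted intensities, channel by channel, with shared settings that do not saturate the brighter group. Unstained zygotes with and without zonae will help me separate stripping effects from dye or light effects on cleavage.

If removal gives a clear gain that I need and development holds up, I will use it and pick exposures on stripped zygotes. If not, the zona stays.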